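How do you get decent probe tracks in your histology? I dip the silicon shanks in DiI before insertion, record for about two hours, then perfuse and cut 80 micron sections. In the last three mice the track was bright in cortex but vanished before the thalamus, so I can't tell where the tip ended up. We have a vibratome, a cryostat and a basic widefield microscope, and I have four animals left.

Most likely the DiI is wiping off in the cortex, leaving too little on the tip. Check your existing sections at 10x or 20x with a long exposure: a faint track or undyed line of damage in the thalamus means poor coating, while a bright track that stops abruptly suggests it left the section plane.

1. Build up the coating. Use 1 to 2 mg/ml DiI in ethanol or isopropanol on a clean, dry shank. Dip five to ten times, drying between dips, and check the tip under magnification. Open the dura, avoid lingering in saline and insert at about 2 to 5 µm per second.

2. Follow the track across sections. An angled track becomes a small dot at depth, so cut parallel to the insertion and keep every section in order.

3. Protect the dye. Postfix overnight, use the vibratome, avoid detergents and alcohols, mount in aqueous medium and image that day.

Try the coating on a spare brain before using any of your four animals. If it still fades during processing, switch to fixable CM-DiI. If your probe supports it, a small electrolytic lesion at the deepest site gives an independent mark.

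You can probably rescue the previous three by registering them to the Allen atlas, extending each cortical track to the manipulator depth and checking against where thalamic firing begins.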